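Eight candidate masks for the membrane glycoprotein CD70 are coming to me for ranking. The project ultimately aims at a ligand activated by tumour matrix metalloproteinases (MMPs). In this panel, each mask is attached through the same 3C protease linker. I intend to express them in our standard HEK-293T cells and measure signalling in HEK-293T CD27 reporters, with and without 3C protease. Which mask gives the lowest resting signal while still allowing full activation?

My first thought is whether the cells could remove the masks for me. That happens when the linker is broadly cleavable by MMPs, because HEK-293T's own MMPs can then activate a masked glycoprotein almost completely. Results on that differ between labs, so anyone using such a linker should check it against unmasked and 3C-linker controls.

All eight of my constructs already use the 3C linker, however. They lack the MMP site that causes the trouble, so their resting signals will tell me how well each mask covers CD70. Ordinary HEK-293T is the right host for this screen, and I have no use for an inhibitor or an edited line.

I will compare equal amounts of each candidate with unmasked CD70, include mock-transfected cells, and calculate (undigested − mock)/(unmasked − mock). Any candidate that stays silent after 3C treatment is out, since it may just be nonfunctional. From those that recover fully, I will take forward the one with the lowest resting value.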